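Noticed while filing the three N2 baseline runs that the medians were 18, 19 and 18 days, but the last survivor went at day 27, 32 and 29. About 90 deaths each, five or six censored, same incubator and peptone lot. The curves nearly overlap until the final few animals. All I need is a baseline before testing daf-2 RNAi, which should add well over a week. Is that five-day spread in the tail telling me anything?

No, that spread is ordinary sampling noise, and your baseline looks good. The last survivor is a single animal, so its death can easily move by five days between identical runs. Medians within a day, overlapping curves and so little censoring are about as consistent as lifespan assays get. If you want a measure of late survival, record the age at 90% mortality, which is much steadier.

I'd go straight to the daf-2 experiment and set it up like this:

1. Run HT115 carrying the empty L4440 vector alongside it on the same batch of RNAi plates. That is your real comparison, because the bacteria and additives can shift lifespan from an OP50 baseline.

2. Use NGM with 1 mM IPTG and 25 to 50 µg/mL carbenicillin. Seed from a fresh culture of a sequence-verified clone and let the lawns induce for a day or two at room temperature.

3. Start feeding at L4 or the first day of adulthood at 20°C. Adult knockdown is enough to extend lifespan and avoids developmental effects.

4. Keep to about 100 animals per arm in three independent runs, which is ample for the effect you expect. Without FUdR, move both arms every day or two while they lay, then once or twice a week. If your baseline used FUdR, keep the dose the same.

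5. Score every other day with the same censoring rules, ideally on coded plates, and compare each run with its own control by log-rank test.

Allow about two months per run, since the last daf-2 animals can go on for a long time. Pour fresh plates every two or three weeks and store them cold and dark, because tired IPTG plates can weaken the knockdown. If the extension looks small, check induction first by growing some larvae on unc-22 RNAi with the same plates and looking for twitching in them or their progeny.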